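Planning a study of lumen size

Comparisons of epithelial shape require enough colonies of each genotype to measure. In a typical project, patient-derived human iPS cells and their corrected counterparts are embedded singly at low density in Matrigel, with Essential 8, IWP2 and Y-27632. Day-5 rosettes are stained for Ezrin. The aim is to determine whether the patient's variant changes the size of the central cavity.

Nothing in this medium supplies albumin. Without it, sparsely embedded cells die even under ROCK inhibition, so the lumen measurements may rest on few survivors. Seed both genotypes with 1% w/v serum albumin together with 10 µM Y-27632, which supports survival comparable to 10% CloneR. Remove the albumin after one day and maintain IWP2 throughout. Because the improvement has not been consistent across laboratories, verify it in both lines by counting colonies from triplicate seedings with and without albumin before collecting any images for measurement.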